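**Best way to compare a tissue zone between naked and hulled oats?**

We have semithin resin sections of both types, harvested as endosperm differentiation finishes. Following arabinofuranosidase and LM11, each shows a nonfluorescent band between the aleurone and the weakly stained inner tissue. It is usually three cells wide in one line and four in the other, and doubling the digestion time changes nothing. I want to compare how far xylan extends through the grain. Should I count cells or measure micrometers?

Before measuring either, see whether the band survives NaOH. At this stage, oat walls just under the aleurone can look empty after arabinofuranosidase and still stain strongly after alkali. Acetyl groups are the suspected reason. Longer digestion would not remove them, so you may be measuring a zone of poor antibody access.

For each line, soak serial sections in 2 M urea for half an hour and wash in PBS. Reserve some for enzyme-only and buffer-only comparisons, and put the rest in NaOH. A reasonable first attempt is 0.1 M at room temperature for 30–60 minutes. Adjust both strength and time, stopping where labeling no longer improves and the tissue is still sound and on the slide. Wash back to neutral, then block and label as usual.

Keep the microscope settings constant and inspect the band itself, since overall brightening can hide a local failure. If it fills in, and xylanase abolishes that signal, it contains xylan. Compare your lines using the alkali-treated sections, but treat the maps as qualitative, because intensity does not tell you which line has more xylan.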